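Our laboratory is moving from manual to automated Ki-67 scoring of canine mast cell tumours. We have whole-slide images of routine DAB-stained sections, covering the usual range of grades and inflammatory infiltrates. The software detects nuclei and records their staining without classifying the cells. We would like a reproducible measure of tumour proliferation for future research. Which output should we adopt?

Adopt the number of strongly positive nuclei divided by tumour area in mm². Outputs that accept any brown nucleus often include granulocytes carrying weak nonspecific stain. Since most of these tumours cycle slowly, inflammation can increase percent positive as well as total positive density.

1. Annotate the entire tumour except ulcerated tissue, adnexa, large vessels and lymphoid aggregates.
2. Bin nuclei by mean central DAB, with 0 darkest and 255 lightest. Initial boundaries of 70, 120 and 170 separate strong, moderate, weak and negative.
3. Above all, calibrate on inflamed cases so that the strong bin holds clearly labelled tumour nuclei and excludes identifiable granulocytes. Recheck across protocols and scanners.
4. Store every bin and percent positive, as some proliferating cells are pale.
5. Review overlays and manual counts. Mark scores as unreliable where inflammatory cells exceed 10% of tumour cells, and run analyses with and without them.

The gain is smaller if your granulocytes stay unstained. Tumour specificity remains unproven without double labelling, and your old hotspot cutoffs will not carry over.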